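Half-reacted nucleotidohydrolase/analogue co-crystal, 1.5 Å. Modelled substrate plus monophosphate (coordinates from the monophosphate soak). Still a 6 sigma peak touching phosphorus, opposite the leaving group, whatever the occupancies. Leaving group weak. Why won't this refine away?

Most likely your product phosphate is in the wrong place. In-line attack inverts the phosphorus and leaves the new oxygen opposite the leaving group, just where your peak is. Soaked monophosphate can relax into a pose that leaves this site empty, and no occupancy will compensate. The weak leaving group fits cleavage.

For a better reference, age the same co-crystals without replenishing the analogue. Collect several ages until the leaving group vanishes from omit maps, build the monophosphate from that density, and superpose it to see whether an oxygen lands in your peak. The inverted pose can persist without ordered metal, though yours may relax before you collect.

Meanwhile, omit the phosphate and measure from the peak to the substrate phosphorus:

- Within about 2 Å, suspect the displaced product phosphorus or its new oxygen. Rebuild the monophosphate into that density with inverted geometry, keeping the nucleoside in place.
- At about 2.5 to 3.5 Å, it may be the product oxygen overlapping the attacking water. Add that water to the substrate conformer only.
- If it has several oxygen neighbours at about 2.1 Å, consider a metal, and check the anomalous map if anything heavier than magnesium was present.

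Refine substrate plus attacking water as altloc A and aged-crystal or rebuilt product as altloc B, both tetrahedral, with grouped occupancies summing to one. Give the cleaved leaving group its own occupancy, since it may have partly escaped, and remove any reference restraints to the soak. Keep the soak pose as a third state only if density demands it.

Try all this before modelling a pentacoordinate intermediate, because overlapping substrate and inverted product readily mimic one.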